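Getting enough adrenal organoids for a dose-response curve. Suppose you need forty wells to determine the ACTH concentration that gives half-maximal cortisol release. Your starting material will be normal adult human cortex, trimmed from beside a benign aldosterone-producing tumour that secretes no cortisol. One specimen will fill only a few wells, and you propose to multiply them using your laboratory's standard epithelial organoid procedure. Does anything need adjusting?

Leave out the matrix. When embedded in Matrigel, as epithelial procedures usually require, these cortical cells grow adherently and the majority are lost on passaging. Free-floating cells instead form organoids that survive splitting and release more cortisol under ACTH. Make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature, wash twice with PBS, and add 30,000 cells per well in organoid medium. Expect fast growth until about the third passage and a marked slowdown afterwards, so fill your forty wells by that passage.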